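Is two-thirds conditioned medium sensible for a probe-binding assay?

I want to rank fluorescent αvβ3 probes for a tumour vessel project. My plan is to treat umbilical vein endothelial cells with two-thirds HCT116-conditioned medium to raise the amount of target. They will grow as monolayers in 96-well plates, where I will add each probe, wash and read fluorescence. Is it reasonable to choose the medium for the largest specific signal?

Yes, that is a sound way to set up this assay. Endothelial αvβ3 signal in plates comes close to tripling with one-third conditioned medium and goes higher as you add more, so two-thirds is a sensible candidate.

The time to hold back is when endothelial cells and fibroblasts must build perfusable networks in a fibrin chip. There, fractions of one-half and above yield extreme shapes and erratic perfusion, going by observation rather than counted failures. You would start those chips at one-third and judge them by flow on day seven. Your cells form a flat layer, and the pipette delivers the probe directly to them, so that restriction has no bearing on your choice.

Run your normal dose series with matched final supplement concentrations. Include untreated cells and a cell-free DMEM and serum control. Subtract the fluorescence remaining with excess unlabelled competitor to obtain specific binding, and normalise to cell number.

If two-thirds gives the largest specific signal with healthy monolayers, go ahead and rank your probes at two-thirds.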